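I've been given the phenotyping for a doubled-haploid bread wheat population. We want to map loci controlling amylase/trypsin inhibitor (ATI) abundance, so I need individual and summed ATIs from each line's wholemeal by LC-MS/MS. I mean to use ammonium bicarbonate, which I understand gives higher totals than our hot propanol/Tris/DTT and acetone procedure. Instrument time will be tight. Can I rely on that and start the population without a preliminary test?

Yes, bicarbonate is the right default, and it does give higher totals in some wheat flours. In those, propanol falls well short on 0.19, 0.53 and WASI and comes out ahead only on WCI, for all the protein it dissolves. But I can't skip the test. Different labs have reached different answers, and the gap depends on the flour. Treating all lines alike won't cancel a bias that changes with genotype.

The check takes only six preparations.

First, I'll choose a flour typical of the population and weigh out six lots of 50 mg.

Three lots get 0.5 mL of 50 mM ammonium bicarbonate at pH 7.8 for 30 minutes at 22°C, followed by 25 minutes at 3,550 × g. I'll repeat that on each pellet, combine its two supernatants and vacuum-dry them.

The other three get 1 mL of 50% 1-propanol in 0.5 M Tris-HCl at pH 8.8 with 1% DTT for 30 minutes at 60°C, followed by 25 minutes at 3,750 × g. After a second round, I'll adjust each combined extract to 2 mL and leave 1.5 mL of it with 6 mL of ice-cold acetone at −20°C overnight.

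Next I'll digest everything and quantify against labelled peptides. To get amounts per gram, I must remember that a bicarbonate sample stands for 50 mg of flour and a propanol pellet for just 37.5 mg.

Finally, I'll compare the sum and each ATI, since each will be mapped as its own trait. I'll look hardest at 0.19, 0.53, WASI and WCI.

Propanol remains an option for any trait where it reads at least as high, and the rest stay with bicarbonate. I'm booking those six runs ahead of the population.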